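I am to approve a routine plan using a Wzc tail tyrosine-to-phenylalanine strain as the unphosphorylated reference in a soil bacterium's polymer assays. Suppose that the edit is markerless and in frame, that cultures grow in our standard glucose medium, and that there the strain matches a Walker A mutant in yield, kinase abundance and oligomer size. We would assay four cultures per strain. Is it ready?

People would first ask about a cassette disturbing downstream genes, but this edit leaves none.

I pause over using a substitution to represent a chemical state, since a residue may do more than its advertised job. Changing one cysteine in the enzyme AMPK, when it is made in E. coli, also costs it a phosphate that supports drug binding, possibly by preventing oxidation. In Wzc, phenylalanine can imitate phosphorylation, probably by removing a hydroxyl that binds the adjacent subunit.

For that to mislead me, the tail mutant would have to behave differently from an unphosphorylated kinase with its tail intact. The Walker A mutant is exactly that, and the two agree in our medium, on our readout.

The mimic is therefore fit for this use, and I'll approve the plan unchanged. We'll grow four cultures per strain, harvest at matched density, normalise polymer to biomass and use the phenylalanine strain as the unphosphorylated reference.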